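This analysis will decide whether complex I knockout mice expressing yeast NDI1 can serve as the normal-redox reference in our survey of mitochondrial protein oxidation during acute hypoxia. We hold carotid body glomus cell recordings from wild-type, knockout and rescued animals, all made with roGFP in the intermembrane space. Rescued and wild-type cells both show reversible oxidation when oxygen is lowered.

Ordinarily, matching intermembrane signals would qualify the line, but they can conceal opposite changes in the matrix. NDI1 faces the matrix and turns its normal hypoxic fall in reactive oxygen species into a rise, probably by leaking electrons.

We will therefore record matrix-targeted roGFP in each genotype, calculate background-subtracted R = F400/F484, and subtract baseline R from hypoxic R. A reversible increase in rescued cells, against a decrease in wild type, will disqualify the line as a reference. Wild-type mice carrying NDI1 cannot substitute, because the reversal also occurs with complex I present.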